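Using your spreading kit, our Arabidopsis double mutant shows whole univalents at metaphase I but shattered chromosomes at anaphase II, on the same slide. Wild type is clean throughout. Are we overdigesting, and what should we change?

Overdigestion is unlikely, so I wouldn't change the protocol. It would also affect wild type and the neighbouring metaphase cells, and usually gives pale, fuzzy chromatin. Your mutant most likely has unrepaired meiotic breaks. Broken univalents can look whole at metaphase I, probably because sister cohesion holds the pieces together, and the last of it is released only at anaphase II. Unresolved links between chromatids may also break as they separate.

The other possibility is premature sister separation, which scatters whole chromatids and can resemble shattering. Centromere FISH is the quickest way to distinguish them. Missegregation gives at most twenty chromatids across the whole meiocyte, each with a centromere signal, whereas breakage gives unevenly sized pieces, many with none. Judge repair on about 50 cells at anaphase II to early telophase II from at least three plants, counting fragments per cell, and run both single mutants alongside. Score anaphase I and metaphase II separately to see when fragments first appear, since both can understate the damage. Compare seeds per silique with the singles as a check.

To exclude unusual fragility during preparation, process mutant and wild-type buds together with a third less digestion time and gentler spreading. Real fragmentation will persist at about the same frequency, and you should also find micronuclei in undigested tetrads.

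If the breaks are real, crossing in spo11-1 is the decisive follow-up. Fragments that disappear came from programmed meiotic breaks, while those that remain suggest earlier damage, such as from replication. Avoid describing the univalents as intact or repaired. If meiosis I looks better than in a fragmenting single mutant, report a milder phenotype with repair still defective.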